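Seeing red and green indicators flicker together under a microscope, you might conclude that two cellular processes are coupled. Yet the LED meant for the red indicator can leak violet light and excite the green one. With a shared camera and multiband filter, you're partly correlating green with itself.

Now take NMR of fecal extracts. A broad background, probably from macromolecules, lies under the metabolite peaks and differs among samples. Integrate it along with them, and groups can differ on paper alone. Both measurements admit a second source under the first one's name.

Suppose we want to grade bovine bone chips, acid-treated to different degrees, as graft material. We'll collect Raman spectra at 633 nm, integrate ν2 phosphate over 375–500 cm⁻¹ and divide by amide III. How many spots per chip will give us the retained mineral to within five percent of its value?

Before counting spots, notice that we're trusting one stretch of spectrum to report one ingredient of a mixture. Any intruder returns in every replicate, so averaging can't remove it. Our green leak, our broad background, is the organic matrix. Heavily treated chips will seem to retain too much mineral, however tight the error bars.

Matrix produces a shoulder near 393 cm⁻¹. Don't integrate it, and don't rest your baseline on it, which sacrifices phosphate. Fit pilot spectra over 375–500 cm⁻¹ with four phosphate Gaussians and a fifth for that shoulder, and total only the four. Estimate leftover bias from fully demineralised bone scaled to amide III, then choose your spot count from the scatter of the fitted ratios.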